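When can a count be trusted to stand for an activity? In Hydra, cells drink by closing cups of membrane around fluid. Gadolinium makes these cups much more numerous, yet dye-filled vesicles do not detectably increase. Nobody knows whether the cups stall or the dye fails to light up, but counting cups overpredicts the measurable yield.

Algae stored in darkness offer a second case. A fluorescence ratio that reports the potential efficiency of their photosynthetic machinery can look healthy when no electron flow is measurable under light. Both readings leave part of the job untested.

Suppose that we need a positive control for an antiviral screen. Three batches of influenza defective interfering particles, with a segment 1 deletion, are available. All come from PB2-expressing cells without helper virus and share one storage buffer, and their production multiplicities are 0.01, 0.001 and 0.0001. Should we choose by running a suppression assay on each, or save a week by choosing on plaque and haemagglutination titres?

The quicker route judges a product by something short of its purpose. Whatever fails outside the tested steps goes unseen, so performance is overestimated. Here the titres correspond to the cups and the fluorescence ratio, and suppression to filled vesicles and electron flow. Choosing by titre could give the screen a feeble control.

Because the producer cells supply PB2, a particle needs no interfering segment to form a plaque, and it needs none to clump red cells. A batch made at 0.0001 can have normal titres with much less interfering RNA and over tenfold weaker suppression, probably because particles lacking the segment multiply when they enter cells alone.

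Take the first route. Challenge non-complementing cells at a multiplicity of 0.01, with and without each batch, and count the released plaque-forming virus on non-complementing cells. Choose the strongest suppressor, supported by its plaque titre and by RT-qPCR across the deletion junction.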